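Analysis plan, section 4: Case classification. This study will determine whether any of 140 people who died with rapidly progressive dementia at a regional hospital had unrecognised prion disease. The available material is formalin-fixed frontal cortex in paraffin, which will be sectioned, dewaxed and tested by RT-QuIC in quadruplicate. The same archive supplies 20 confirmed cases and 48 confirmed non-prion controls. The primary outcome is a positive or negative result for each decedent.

Most analysts would first load concentrated homogenate to offset fixation losses. However, although dewaxed brain amplifies at 10⁻² to 10⁻³ tissue with little inhibition, negatives also react there in some laboratories.

We will therefore first exclude microtome carry-over by defacing each block with a new blade and sampling with a second. Reactive controls and doubtful specimens will be recut likewise, because repetition may clear random reactions while contamination persists.

Classification will then use only the dilution that best distinguishes confirmed cases from the 48 identically processed controls. Our initial candidate is 10⁻⁴ tissue, meaning 1:1,000 of a 10% homogenate.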